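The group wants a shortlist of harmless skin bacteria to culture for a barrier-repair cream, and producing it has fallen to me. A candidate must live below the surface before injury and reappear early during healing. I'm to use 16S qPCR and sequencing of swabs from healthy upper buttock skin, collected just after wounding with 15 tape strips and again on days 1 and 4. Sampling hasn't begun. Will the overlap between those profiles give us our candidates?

An overlap is only useful if the first profile really describes skin. At this site, 15 strips can remove so much of the recoverable bacterial DNA that qPCR detects none. Sequencing could still return reagent contaminants, and those could recur in later samples. I might shortlist them while missing real residents.

So I'll define the subsurface residents from separate, shallower patches. A reasonable layout, though not an established optimum, is 0, 5 and 10 strips on one buttock, with two 15-strip wounds on the other, each swabbed once.

I can't take those counts on trust, since the evidence is sparse and varies by lab. I'll run five volunteers first, with individual patches at 0, 5, 10, 15 and 30 strips, and compare their qPCR signals with swab, tape and extraction blanks. The deepest level consistently above background becomes my reference, and I'll adjust wound depth if needed. I'll shortlist only organisms that stand clear of the blanks in both that reference and the same person's healing skin.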